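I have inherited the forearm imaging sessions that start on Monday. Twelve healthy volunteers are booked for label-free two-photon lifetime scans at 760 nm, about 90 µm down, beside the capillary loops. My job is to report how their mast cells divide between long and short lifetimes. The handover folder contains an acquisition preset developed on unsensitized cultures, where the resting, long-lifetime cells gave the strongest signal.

I can't trust that preset, because the order flips in living skin. Short-lifetime cells should be about two and a half times brighter, so I would preferentially lose the long-lifetime ones. That figure rests on one microscope, so I'll pilot both groups at equal depth and fixed, safe power.

My exposure will be pilot time × required photons / the long-lifetime group's binned pilot photons. My threshold must admit faint, round cells between collagen fibers. If longer scans with a lower cutoff increase their fraction, I'm still missing some.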